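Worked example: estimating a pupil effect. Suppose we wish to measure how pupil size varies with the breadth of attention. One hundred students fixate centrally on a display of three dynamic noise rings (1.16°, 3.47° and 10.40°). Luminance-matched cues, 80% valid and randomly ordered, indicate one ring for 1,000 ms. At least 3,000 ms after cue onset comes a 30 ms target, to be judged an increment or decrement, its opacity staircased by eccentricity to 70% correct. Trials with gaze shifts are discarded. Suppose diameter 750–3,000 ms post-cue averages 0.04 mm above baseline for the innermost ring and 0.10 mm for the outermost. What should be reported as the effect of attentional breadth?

Let's start with what moves a pupil: light, gaze and focus, and mental effort. If attentional breadth did nothing, could one of these still give us 0.10 minus 0.04, or 0.06 mm?

We take the visual input first. All three rings are present whichever is cued, the cues are luminance-matched, and trials with gaze shifts are removed. The target arrives after our window closes, so its opacity cannot affect that trial's measurement. Covertly attending to something brighter can constrict the pupil, but that would need a systematic brightness difference between the rings, and nothing described suggests one. With random cue order, carryover from earlier trials should also affect the conditions equally.

Effort is the more serious candidate. If peripheral targets were harder, people might prepare more intensely after the outer cue, and that could easily produce a few hundredths of a millimetre. But we staircase each eccentricity to 70% correct, which removes the obvious difference in expected difficulty. Equal accuracy does not guarantee identical effort, yet we would need a residual difference that consistently favoured the outer ring and accounted for most of the effect. Provided the staircases converge, we have little reason to assume that. General anticipation can raise both conditions above baseline, and it drops out when we subtract them.

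So, without an effect of where attention is spread, we would expect roughly equal dilation in the two conditions. We report that pupil diameter was 0.06 mm larger when attending to the outermost ring (10.40°) than to the innermost (1.16°), averaged over 750–3,000 ms after the cue, with its within-participant confidence interval. We define breadth here as the eccentricity of the attended ring, and show the middle ring alongside to describe the trend.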